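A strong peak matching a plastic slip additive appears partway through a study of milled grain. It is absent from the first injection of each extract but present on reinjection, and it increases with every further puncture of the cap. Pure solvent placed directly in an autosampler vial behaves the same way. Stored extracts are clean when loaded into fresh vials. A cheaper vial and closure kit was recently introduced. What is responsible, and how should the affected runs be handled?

The new closures are almost certainly responsible, most likely the septa. Puncturing exposes material or carries fragments into the solvent, which then extracts the additive, typically erucamide or oleamide. The solvent-only result excludes the grain and extraction, and the clean first injections argue against the mobile phase or carryover.

Confirm it by repeatedly injecting solvent from new vials with old caps, and old vials with new caps. The peak should follow the cap. Then return to the previous kit or use certified PTFE-faced silicone septa, with the PTFE toward the sample. Test each new lot the same way. Until replacements arrive, use a separate vial for every injection.

Keep the first injections, after checking their internal standards. Use the sequence log to flag all repeat punctures, and exclude the additive, its adducts and any other features that grow in the repeatedly punctured blank. Blank subtraction is unreliable here because the amount depends on puncture count. Reinjections may still be usable away from the contaminant, but coeluting analytes could be suppressed, so rerun those that matter from stored extracts in good vials. There is no need to re-extract.

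Pay particular attention to pooled QCs, which are usually punctured most. Their trend could make drift correction distort clean samples, so use internal standards for affected features, or rerun the batch with fresh QC aliquots.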